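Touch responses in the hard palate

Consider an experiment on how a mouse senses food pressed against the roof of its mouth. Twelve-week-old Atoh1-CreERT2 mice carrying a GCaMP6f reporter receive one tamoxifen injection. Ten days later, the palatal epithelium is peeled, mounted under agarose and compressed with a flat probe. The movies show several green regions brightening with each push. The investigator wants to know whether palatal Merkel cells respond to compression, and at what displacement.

First establish which cells are green. In adult oral epithelium, Atoh1-CreERT2 can label mostly non-Merkel cells, despite its reported selectivity in skin. These cells, probably keratinocytes, also respond to compression. Their calcium signals are real, so motion controls cannot expose the mistake.

Stain whole mounts for GFP and the Merkel marker keratin 8 (K8), then calculate:

Specificity = double-positive cells / GFP-positive cells.

Substitute areas where boundaries are indistinct. As little as a tenth of the labeled area may be K8-positive. Evidence for this mislabeling is limited, and a cross that proves specific in your hands remains usable. The existing movies, however, should be described as responses of labeled epithelial cells unless individual responders are confirmed as K8-positive.

For new recordings, prefer VGLUT3-Cre and verify it with the same stain, remembering that it also labels some sensory neurons. Outline single cell bodies about 9–12 µm wide and reject irregular patches. In gingiva, accept only clustered cells. Raise displacement stepwise, taking each cell's threshold as the smallest push that evokes a transient that recovers.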